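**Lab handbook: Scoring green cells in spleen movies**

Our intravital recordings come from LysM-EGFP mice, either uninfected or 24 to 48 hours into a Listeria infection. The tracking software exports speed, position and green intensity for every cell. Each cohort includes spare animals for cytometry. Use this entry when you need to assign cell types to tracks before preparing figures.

1. Leave infected tracks unassigned at first. Neutrophils outshine monocytes at rest, but expect their brightness to largely overlap in established infection, because lysozyme promoter activity can change with activation and maturity. A healthy cutoff will misclassify them.
2. Run infected and uninfected spleens at identical cytometer settings. Match the movies' dose and timing, since evidence for convergence is limited and gives no exact onset.
3. Gate CD11b-positive cells into neutrophils (Ly6G-positive, Ly6C-intermediate) and inflammatory monocytes (Ly6G-negative, Ly6C-high). Gating on EGFP would make the check circular.
4. Divide each mouse's neutrophil median EGFP by its monocyte median. A value near one indicates that the gap has closed.
5. Bin both histograms identically, scale each to sum to one, and add the smaller value from every bin. This measures overlap, which medians alone cannot show.
6. Confirm that controls separate and surface markers still resolve the infected populations, making poor gating an unlikely explanation.
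7. Wherever overlap is substantial, label tracks "myelomonocytic cells." Naming a subset requires another label or a depletion verified as selective by surface staining.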